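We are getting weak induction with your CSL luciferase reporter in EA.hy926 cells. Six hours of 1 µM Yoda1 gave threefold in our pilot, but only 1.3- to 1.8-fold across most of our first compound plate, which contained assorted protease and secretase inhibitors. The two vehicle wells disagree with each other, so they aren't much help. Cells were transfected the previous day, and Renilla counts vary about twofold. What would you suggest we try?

The compounds may be doing just what they should. Yoda1 activates Notch through ADAM10 and gamma-secretase, so inhibitors of either, including broad metalloprotease blockers, should reduce induction. Sort the wells by target. If unrelated inhibitors sit near threefold, the assay probably worked. If they are low too, suspect the unreliable vehicle values, uneven transfection or precipitated Yoda1.

Before rescreening, run a small plate with six scattered wells each of DMSO, 1 µM Yoda1, Yoda1 with 10 µM DAPT, and Yoda1 with 5 µM GI254023X, an ADAM10 inhibitor. Pretreat for 30 to 60 minutes, match DMSO, and dilute Yoda1 immediately before use. Threefold induction that both inhibitors suppress means you can proceed, keeping those controls on every plate and testing each compound with and without Yoda1.

Twofold Renilla variation is common after transient transfection, but inspect both raw signals, since Renilla that falls with particular compounds suggests toxicity or luciferase inhibition. Transfecting one batch of cells and then splitting it into wells usually tightens things up, as does avoiding the outer wells.

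If Yoda1 alone remains weak, titrate a fresh stock from 0.5 to 5 µM and match the pilot's confluence. Cells plated on immobilised DLL4 will tell you whether the reporter responds independently of Piezo1.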